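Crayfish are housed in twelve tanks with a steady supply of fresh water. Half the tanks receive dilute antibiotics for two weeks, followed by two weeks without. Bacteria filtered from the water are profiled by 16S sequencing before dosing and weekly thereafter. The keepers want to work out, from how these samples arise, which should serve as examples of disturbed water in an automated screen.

Suspended bacteria arrive by inflow, shedding and growth, and leave with the outflow. With flow Q and volume V, a well-mixed tank retains a fraction exp(−Qt/V) of anything no longer replenished. At one volume per day, about a thousandth remains after a week. This plausibly clears both the drug and the community it selected. Attached bacteria escape that dilution, so animals can stay altered while their water looks ordinary. At the start, weak selection needs time to outweigh tank variation, perhaps two weeks.

Labelling everything after dosing as disturbed therefore risks false positives at both ends. Because shedding and growth are unknown, measure the difference directly.

For each date, calculate equal-depth Bray–Curtis distances among training tanks. Define E as the mean treated-to-control distance minus the mean control-to-control distance. Using same-day controls allows for shared drift. Assign "disturbed" when E clearly exceeds its baseline value and PERMANOVA on whole tanks agrees. Assign "no detectable disturbance" when it resembles baseline, and omit borderline dates.

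The timings come from limited fish evidence, so track E to establish them for crayfish.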